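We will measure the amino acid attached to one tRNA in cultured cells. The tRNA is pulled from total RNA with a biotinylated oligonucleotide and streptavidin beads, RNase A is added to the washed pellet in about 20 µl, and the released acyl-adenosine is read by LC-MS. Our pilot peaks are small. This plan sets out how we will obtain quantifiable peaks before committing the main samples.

Bead mass will be limited to what the probe needs: milligrams of beads = 1.25 × pmol of probe ÷ rated oligonucleotide capacity in pmol/mg. We will seek larger peaks by increasing input RNA. Extra beads capture little more once the probe is covered, and in such a small digest, doubling them can cost over half the signal, possibly by hindering digestion. Because evidence for this is limited, we will test half, once, and twice the calculated mass in triplicate on one RNA preparation, then fix the smallest mass giving near-maximal signal.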